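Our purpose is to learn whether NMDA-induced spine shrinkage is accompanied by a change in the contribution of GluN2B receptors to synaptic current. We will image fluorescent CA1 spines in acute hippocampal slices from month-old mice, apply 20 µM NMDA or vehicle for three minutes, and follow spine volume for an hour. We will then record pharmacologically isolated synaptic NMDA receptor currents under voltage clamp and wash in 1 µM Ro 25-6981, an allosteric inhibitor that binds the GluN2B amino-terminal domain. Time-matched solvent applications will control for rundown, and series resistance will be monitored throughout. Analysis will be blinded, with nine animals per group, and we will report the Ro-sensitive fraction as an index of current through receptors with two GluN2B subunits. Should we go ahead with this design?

Could the NMDA treatment interfere directly with the later pharmacology? Ro 25-6981 binding depends on receptor activation, so lingering agonist might matter. But a three-minute application will have washed out long before recordings begin an hour later. Lasting receptor changes are what the experiment is meant to detect, and this mild exposure is unlikely to cause widespread damage.

Might rundown masquerade as inhibition? Ro acts slowly, giving currents time to drift, but time-matched solvent applications measure that drift, and series resistance monitoring catches deteriorating access. Expressing inhibition as a fraction of each cell's baseline also handles differences in starting amplitude. I see no problem there.

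What does the Ro-sensitive fraction actually count? The drug binds at the interface between the GluN1 and GluN2B amino-terminal domains. Receptors with two GluN2B subunits have two sites, but those with one GluN2A and one GluN2B still have one, and they are abundant at CA1 synapses by a month of age. At 1 µM, I would expect strong inhibition of the former and partial inhibition of the latter.

Is partial inhibition enough to matter? Suppose the two types are inhibited by 90% and 30%. A synapse with 20% of its current through the first type and the rest through receptors lacking GluN2B would lose 18%. A synapse with none of the first type and 60% through mixed receptors would also lose 18%. Likewise, replacing mixed receptors with GluN2A-only receptors would reduce sensitivity without any change in receptors carrying two GluN2B subunits. The vehicle group cannot resolve that ambiguity, although either change would bear on the broader question about GluN2B.

I would go ahead with the experiments as designed, but report the result as Ro-sensitive current from GluN2B-containing receptors, including partially inhibited mixed receptors. I am fairly confident that this serves the stated purpose, whereas the narrower label risks assigning a real change to the wrong receptor population.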